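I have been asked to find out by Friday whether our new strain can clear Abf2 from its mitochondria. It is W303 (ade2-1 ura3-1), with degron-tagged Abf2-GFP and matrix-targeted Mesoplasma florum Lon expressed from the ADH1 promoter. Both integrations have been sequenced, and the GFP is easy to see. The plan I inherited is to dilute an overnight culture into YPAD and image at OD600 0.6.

The ade2 allele decides how I should grow these. In this background, the protease gives detectable degradation only after adenine runs low and growth slows, even with a constitutive promoter. Log-phase cells in YPAD could make a good strain look broken.

I'll make synthetic medium instead: 0.67% yeast nitrogen base without amino acids, 2% glucose, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, 7.6 mg/L para-aminobenzoic acid and, crucially, just 19 mg/L adenine.

Fresh colonies go into 5 mL in 50 mL tubes, at 30°C and 180 rpm for 16–18 hours. I must not dilute them in the morning. Reddening will tell me the adenine is spent, and most cells should then have lost most of their GFP.

I need protease-free and degron-free strains harvested alongside, since GFP without a degron brightens during induction. A culture kept in high adenine will be my uninduced control.

If we study nucleoids next, I'll want the gentler PIM1 replacement and a protease-only control, because ADH1-driven protease alters nucleoids by itself.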